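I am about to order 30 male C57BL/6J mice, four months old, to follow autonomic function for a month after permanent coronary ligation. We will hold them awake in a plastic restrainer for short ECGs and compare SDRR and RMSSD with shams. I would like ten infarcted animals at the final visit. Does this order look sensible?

The combination of C57BL/6J and a restrainer is what worries me. Held that way, these mice have a fast, very regular pulse, leaving infarction little variability to remove. C57BL/6 × 129 F1 hybrids begin three to four times higher and can drop by roughly 60–80%.

Switch to B6129SF1/J, preferably of both sexes. About half may die after infarction, so ten survivors means about 25 males or 20 females, plus shams.

Findings are mixed across labs, so start with a small batch. After your usual acclimatisation, take ten-minute ECGs beside a few C57BL/6J mice and look for a severalfold hybrid advantage. Repeat ten minutes after intraperitoneal atropine (0.5 mg/kg) with propranolol (1 mg/kg), which should erase that advantage. Use the spread of the drug-free recordings to decide whether ten is enough, allowing for a more modest fall than I quoted, as that figure has a narrow evidence base.

Then record both groups on days 3, 7, 14 and 28, avoiding the surgical and analgesic effects of day 1.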